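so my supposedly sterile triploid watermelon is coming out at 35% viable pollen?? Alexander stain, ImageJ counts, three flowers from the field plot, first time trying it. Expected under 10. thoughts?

Most likely the stain is overestimating viability. Alexander shows that a grain contains cytoplasm, and triploids can make filled but aneuploid grains that never function. I'd check in this order:

1. Count 200 grains by eye on the same images. If your figure is lower, ImageJ is probably missing pale, empty shells or calling them viable, so adjust the size and color thresholds.
2. Stain heat-killed pollen only if you want to see the limitation, as it will still turn purple. More usefully, bag buds on vines traced to their crowns, since diploid pollenizers intertwine and bees move pollen.
3. Germinate fresh morning pollen on 10% sucrose with 0.01% boric acid, alongside a diploid.

If only the diploid germinates well, your triploid is fine. If both do, check ploidy by flow cytometry.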